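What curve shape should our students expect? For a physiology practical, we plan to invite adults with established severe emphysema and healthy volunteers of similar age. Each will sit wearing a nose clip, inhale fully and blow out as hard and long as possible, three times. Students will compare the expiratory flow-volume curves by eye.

Displaying flow against the amount expelled compresses any stage that moves little air. An abnormality can be missed if it is largely confined to that stage. Thus awake, quietly breathing dogs with severe bronchial collapse can show unscooped loops, and their fast exhalation and long tail must be measured against time.

Your volunteers, however, will blow maximally from full inflation. In that manoeuvre, emphysema limits flow across much of the vital capacity, so the abnormality occupies a broad span of the volume axis. Use the standard curves. Expect a reduced peak and a clearly scooped descending limb with emphysema, and a straighter descent in the healthy volunteers.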